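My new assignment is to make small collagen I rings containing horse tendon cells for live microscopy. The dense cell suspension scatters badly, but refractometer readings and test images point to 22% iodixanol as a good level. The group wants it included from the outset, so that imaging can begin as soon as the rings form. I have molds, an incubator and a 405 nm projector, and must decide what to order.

I cannot rely on warming ordinary collagen. Even 3% iodixanol can keep it liquid at 37°C. Removing the additive restores gelling, but we need it present, which also rules out setting first and soaking later.

That leaves covalent crosslinking. I will order materials for 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP photoinitiator, all w/v. I will cure at 405 nm, trying doses around 500 mJ/cm², and check stiffness after equilibration. I should warn the group that these rings may not be fibrillar.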